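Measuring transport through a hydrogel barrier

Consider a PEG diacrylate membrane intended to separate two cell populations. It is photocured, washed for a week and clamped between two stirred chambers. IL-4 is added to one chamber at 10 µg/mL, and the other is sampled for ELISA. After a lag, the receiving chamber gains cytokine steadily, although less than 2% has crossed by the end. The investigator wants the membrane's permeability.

A hasty verdict that curing had destroyed the cytokine would discard a valid measurement. Such loss arises when dilute protein shares the precursor with an illuminated initiator, and it is avoided by loading afterwards. Here IL-4 first met the membrane after a week of washing, when the curing radicals were long gone.

The standard calculation therefore applies. Plot the mass received against time, correcting for withdrawn samples, and take the steady slope. Permeability is P = slope/(A × ΔC), where A is the exposed area and ΔC is the concentration difference between chambers.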